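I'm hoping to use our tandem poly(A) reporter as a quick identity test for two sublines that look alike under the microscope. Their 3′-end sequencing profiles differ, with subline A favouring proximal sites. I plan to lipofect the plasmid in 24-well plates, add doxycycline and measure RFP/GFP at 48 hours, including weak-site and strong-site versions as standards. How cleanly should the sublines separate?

Your test asks a newly delivered plasmid to reproduce a distinction that was defined on chromosomal genes. Such a stand-in can obey changes to its own sequence and still reflect little of what distinguishes one host from another. The reason hasn't been worked out.

I would expect your two standards to separate well, but the sublines may overlap, with A scoring less distinctly proximal than its sequencing suggests. You could then accept a swapped flask as the right one, reassured by the standards. There are too few data to put a number on the overlap.

Correct ranking of site strengths doesn't qualify a transient reporter for telling lines apart, whereas piggyBac integration can restore the difference seen in their own genes. Establish three independent pools from each authenticated subline, with matching pools for a control lacking the proximal site. Select for about two weeks, induce together, and read control-subtracted log2(RFP/GFP) at about 48 hours. A should score higher. For a quick test of unmodified flasks, use an RT-qPCR panel of the endogenous isoforms that differ in your sequencing.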